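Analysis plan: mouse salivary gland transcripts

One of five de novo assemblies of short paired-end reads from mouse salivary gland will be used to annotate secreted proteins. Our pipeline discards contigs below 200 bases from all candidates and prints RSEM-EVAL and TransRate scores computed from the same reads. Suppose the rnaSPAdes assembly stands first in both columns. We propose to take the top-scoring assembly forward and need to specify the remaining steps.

Keep the rnaSPAdes assembly, since it leads under both scores. They were computed from identical reads with one length cutoff, so the comparison is fair and the choice of score cannot change the winner.

Taking the top scorer becomes a problem when one score's leader ranks low under the other. In model animals and plants, the two order assemblers in nearly contrary ways on average, with RSEM-EVAL favoring completeness even amid heavy duplication and TransRate favoring leanness even amid fragmentation. Such a split would call for weighing full-length gene recovery and redundancy as separate measurements. However, the picture differs from lab to lab and agreement does occur, which is why each dataset needs its own check. Our pipeline's two columns supply that check, and here they leave no dispute to resolve.

The methods section will give both scores for all five candidates, together with the read set, software versions and 200-base minimum. We will archive the leading assembly and proceed directly to predicting its coding sequences and annotating secreted proteins.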